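In a crystal of the protein 14-3-3, the groove meant for an attached phosphopeptide can hold the connecting linker, running backwards. The kinase used in preparation has probably phosphorylated a linker serine as well, and a blurry map lets the substitute pass.

On a Western blot, a membrane protein heated in harsh detergent can appear mostly as an aggregate, which is readily mistaken for a sugar-bearing form. Both procedures create something extra that the readout fails to identify.

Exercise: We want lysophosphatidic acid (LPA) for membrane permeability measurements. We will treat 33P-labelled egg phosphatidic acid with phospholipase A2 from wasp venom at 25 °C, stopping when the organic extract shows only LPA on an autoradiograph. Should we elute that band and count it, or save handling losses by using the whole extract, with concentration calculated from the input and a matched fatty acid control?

Solution: The second option trusts a reactive treatment to change only its target, although other groups are exposed too. The venom preparation corresponds to the kinase or hot detergent, and the autoradiograph to the ambiguous map or blot. Commercial bee venom enzyme can make monoglyceride, probably by phosphatase contamination, so the wasp enzyme is reasonably suspect. Losing phosphate means losing the label. A solitary spot could thus conceal both a shortfall of LPA and a third lipid that might alter permeability.

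Choose the first option. Because this by-product would be invisible on film, closer inspection cannot help, and a stain is needed. Run both crude extract and eluted LPA in hexane/diethyl ether/acetic acid, 60:40:1, beside a monoglyceride standard, and spray with primuline. The purified sample should lack neutral lipids. Obtain its amount by dividing its counts by the substrate's decay-corrected specific activity.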